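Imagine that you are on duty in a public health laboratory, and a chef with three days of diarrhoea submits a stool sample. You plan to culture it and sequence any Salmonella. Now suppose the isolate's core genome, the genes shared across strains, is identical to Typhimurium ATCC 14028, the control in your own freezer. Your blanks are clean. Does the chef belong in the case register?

It is tempting to blame your freezer. But in this lineage, isolates from patients, livestock and the environment with no known laboratory link often match stocks exactly, probably because the strain's descendants exist outside laboratories. Identity therefore proves neither contamination nor laboratory exposure.

Check who handled the control and when, ask about the chef's exposures, and look for acquired genes. Above all, get fresh stool cultured in a laboratory without the strain, because resequencing your isolate repeats any contamination. Unless independent evidence shows contamination, register the chef provisionally, with the source unresolved.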